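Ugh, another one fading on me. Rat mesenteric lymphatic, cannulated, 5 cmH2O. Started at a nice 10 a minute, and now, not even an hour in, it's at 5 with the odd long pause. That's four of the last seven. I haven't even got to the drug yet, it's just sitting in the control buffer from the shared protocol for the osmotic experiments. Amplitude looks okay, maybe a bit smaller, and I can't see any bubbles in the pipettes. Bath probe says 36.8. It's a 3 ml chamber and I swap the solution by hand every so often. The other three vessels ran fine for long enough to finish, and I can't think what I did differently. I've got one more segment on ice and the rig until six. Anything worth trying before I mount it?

Yes, check for evaporation, using the fading vessel before you take it down. An open 3 ml bath at 37°C only has to lose 0.2 ml to gain about 20 mOsm, which is enough to slow a lymphatic. Irregular swaps would also explain why some runs survive without you doing anything obviously different.

1. Save a capped sample of the bath now. Compare its osmolality with the bottle if you have an osmometer, and check the bath pH straight away.
2. Gently exchange the bath twice with fresh, prewarmed buffer and give it 15 minutes. Recovery points to the bath. Raised osmolality means evaporation, while a pH shift means a buffering problem, especially if this is a bicarbonate recipe sitting ungassed.
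3. If it stays slow, look at the control buffer itself. An osmotic protocol may include sorbitol, mannitol or extra glucose, or omit albumin. In rat diaphragm lymphatics, sorbitol slows the rhythm even at normal osmolarity, and mannitol can make it unreliable beyond about 20 minutes. Mesenteric vessels may differ, so check by trying your ordinary lymphatic saline, with neither and about 5 mM glucose, at about 290 to 300 mOsm, ideally with 0.5% BSA.
4. If that fails too, check that both reservoirs are level and open to the vessel, since flow inhibits pumping. Step the pressure up by 2 cmH2O. The diameter should respond promptly, and if it doesn't, suspect a blocked tip. Then close off both ends briefly and watch for shrinkage from a leak.

Give all that about 40 minutes at most. For the last segment, cover the chamber and superfuse with warmed buffer at 0.5 to 1 ml/min. If you can't perfuse, swap every ten minutes on a timer from a capped, warmed tube, and keep that schedule during the drug, with drug in the replacement solution. Use whichever buffer worked, or ordinary saline if neither did, and equilibrate at 3 cmH2O, which is gentler if nothing rescued this one.

Allow 30 to 45 minutes to settle, then look for 15 minutes with frequency steady within about 10%. A steady 6 or 7 is fine to dose. If it's still sliding, record it as a time control instead.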